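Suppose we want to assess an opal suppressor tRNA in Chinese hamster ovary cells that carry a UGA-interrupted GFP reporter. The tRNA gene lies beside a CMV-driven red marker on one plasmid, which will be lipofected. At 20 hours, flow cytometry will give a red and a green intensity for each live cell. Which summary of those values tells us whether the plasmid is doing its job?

Start with the origin of each signal. Red fluorescence requires delivery and Pol II expression of the marker. Green fluorescence requires delivery and enough working tRNA, made by Pol III, to read through the stop codon.

Let d be the fraction of live cells receiving plasmid, and let r be the fraction of those showing readthrough. Ignoring background, the green fraction of all live cells is F = d × r. The red count estimates d. Brightness among green cells describes only cells that have already responded. Neither reveals r.

This matters because r can fall by itself. In lipofected A549 cells, a nearby CMV marker sharply reduces the responding fraction, yet at 20 hours both the marker count and responder brightness look normal. The same loss isn't established for hamster cells, so we need a measurement that would expose it.

First, prepare the same plasmid without the Pol II cassette, so that the marker is the only design difference.

Second, transfect both at equal copy number, to keep d comparable. The marker-free mass equals the combined plasmid's mass multiplied by the ratio of marker-free length to combined length. Make up the missing mass with promoterless filler.

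Third, at the intended endpoint, calculate F for each sample as green live cells divided by all live cells. With comparable delivery, d cancels, and F(combined) / F(marker-free) estimates the share of responders retained when the marker is present.

Fourth, if the combined plasmid falls short, try moving the marker to a co-transfected plasmid. This is not a proven rescue, so determine F once more, again without gating on red.

Finally, multiply F by the number of live cells you can harvest. If the combined plasmid yields enough responders, keep it. If it does not, build the experiment around a format whose F meets your need.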